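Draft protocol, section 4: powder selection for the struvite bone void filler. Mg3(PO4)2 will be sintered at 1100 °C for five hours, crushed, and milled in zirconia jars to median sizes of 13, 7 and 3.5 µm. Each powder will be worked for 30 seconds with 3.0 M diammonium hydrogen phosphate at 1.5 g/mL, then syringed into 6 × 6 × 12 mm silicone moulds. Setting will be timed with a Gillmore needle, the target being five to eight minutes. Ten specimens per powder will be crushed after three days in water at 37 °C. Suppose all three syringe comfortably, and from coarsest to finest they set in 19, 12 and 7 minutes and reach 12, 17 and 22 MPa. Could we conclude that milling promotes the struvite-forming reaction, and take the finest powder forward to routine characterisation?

Faster setting and higher strength with finer powder are what I'd expect from a cement that dissolves and reprecipitates, but I should ask whether milling could produce both without promoting struvite formation. A finer powder binds more liquid, so a stiff paste might resist the Gillmore needle before much has reacted. Yet all three syringe comfortably at the same ratio and harden minutes later, which makes simple thickening a poor explanation.

The zirconia jars can shed debris, but it is practically inert here, and I can't see trace amounts cutting setting from 19 minutes to 7. Milling can also disorder the crystals and make them more soluble. That would still be milling promoting the reaction, so it only stops me from crediting particle size alone.

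Could something else be setting? Water is a potential reactant as well as the solvent, and heavily milled magnesium phosphate can hydrate directly. During setting, though, the powder sits in 3.0 M diammonium hydrogen phosphate, whose abundant ammonium and mildly alkaline pH strongly favour struvite. The three days in water could allow leftover powder to hydrate and soluble salts to leach, changing the strength, but that comes after the setting times are recorded. Finer residual grains and smaller flaws could also add strength, so I wouldn't read 22 against 12 MPa as a measure of how much struvite formed. It does show me that the fastest cement holds up in water and gives no sign that quick setting spoiled the moulding.

None of these alternatives displaces the ordinary reading. I'm fairly confident in concluding that milling speeds the struvite-forming reaction, with setting time as the main evidence. I'd take the 3.5 µm powder forward to routine characterisation, since it syringes well, is the strongest, and alone meets the five to eight minute target.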